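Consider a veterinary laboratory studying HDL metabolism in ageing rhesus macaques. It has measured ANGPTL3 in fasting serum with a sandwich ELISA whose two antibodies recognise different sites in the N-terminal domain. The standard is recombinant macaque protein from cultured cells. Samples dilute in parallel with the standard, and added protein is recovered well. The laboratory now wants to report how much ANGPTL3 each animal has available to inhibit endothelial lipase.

Reporting these readings as active inhibitor could overstate it more than twofold. Inhibition requires trimers. Recombinant standards are mostly trimeric, but the main form in human serum appears to be full-length monomer, which is presumed inactive from mutant experiments. Two different antibodies count both forms, and neither parallelism nor recovery exposes the error. The human evidence is limited, so the proportion in macaques must be measured.

Divide one N-terminal monoclonal that binds macaque ANGPTL3 into two portions. Biotinylate one for capture and label the other for detection. A captured monomer has no second copy of the epitope, so only oligomers register. Calibrate with wild-type protein whose trimer content has been checked by blue native PAGE.

Next, separate pooled serum by size exclusion and run both assays on the fractions. The new assay should show one early peak. Added wild type should enlarge it, whereas a trimerisation-defective mutant should raise a later peak in the ordinary assay alone. Check purified ANGPTL3/8 for cross-reactivity, then report each animal's trimer concentration beside its total.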